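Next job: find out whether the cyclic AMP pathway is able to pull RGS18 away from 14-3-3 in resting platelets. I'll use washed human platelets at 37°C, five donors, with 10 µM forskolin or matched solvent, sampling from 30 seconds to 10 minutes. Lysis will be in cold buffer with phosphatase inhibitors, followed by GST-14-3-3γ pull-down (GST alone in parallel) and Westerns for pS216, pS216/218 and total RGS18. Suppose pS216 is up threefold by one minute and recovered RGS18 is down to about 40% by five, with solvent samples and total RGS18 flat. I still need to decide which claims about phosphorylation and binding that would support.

My first thought is that 10 µM forskolin can raise cyclic AMP further and for longer than a physiological dose of prostacyclin. That would matter for claims about the size or timing of a natural response. The question here is whether the pathway is able to do this, and direct cyclase activation suits it. Phosphorylation within a minute fits PKA, with time for further changes by five.

Could the bait run out? Roughly, 100 million platelets might contain a picomole of RGS18 and tens of picomoles of 14-3-3, whereas 10 µg of fusion protein supplies about 180 picomoles. Saturation is therefore unlikely, and the bait should compete well with endogenous 14-3-3 as complexes exchange. Cold lysis with inhibitors should preserve the phosphorylation state, and flat total RGS18 argues against protein loss. The drop most plausibly reflects weaker binding.

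Assuming GST alone is clean, I would claim that activating the cyclic AMP pathway in resting platelets raises Ser216 phosphorylation about threefold and subsequently reduces RGS18's ability to bind 14-3-3γ, with recovery falling by about 60%. That supports the proposed release. The timing is consistent with Ser216 phosphorylation initiating it, but does not prove causation, and nothing about Ser218 follows until the dual-site blot is read alongside pS216. I would report the 60% as a fall in pull-down recovery, since measuring the loss of endogenous complexes would take co-immunoprecipitation.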